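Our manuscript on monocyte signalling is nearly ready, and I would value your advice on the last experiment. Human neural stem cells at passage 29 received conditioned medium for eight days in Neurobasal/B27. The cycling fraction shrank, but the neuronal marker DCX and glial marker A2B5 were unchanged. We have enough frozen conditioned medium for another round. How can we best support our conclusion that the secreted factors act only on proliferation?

The usual move is to add replicates, but those could simply reproduce a false negative. Differentiation can go unseen in Neurobasal/B27 even when cycling decreases, and extended culture can erase the A2B5 response.

Spend your remaining aliquots on cells below passage 10, comparing KnockOut DMEM/F-12/2% B27 with Neurobasal/B27. Dose at 5%, 12.5% and 25% for eight days, including matched unconditioned medium and a positive differentiation control. These conditions rest on exploratory evidence, so confirm that the positive control works in each base. Retain your conclusion only if both markers still stay level.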